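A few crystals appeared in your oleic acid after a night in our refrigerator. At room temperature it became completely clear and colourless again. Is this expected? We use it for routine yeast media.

Yes, that is expected. Pure oleic acid freezes at about 13 to 14°C, so it can form crystals or set solid in a refrigerator. Less pure grades also contain small amounts of saturated fatty acids that crystallise in the cold. Neither harms it, and since yours is clear and colourless again, it is fine for yeast media.

Let the bottle reach room temperature before opening it to keep condensation out, then swirl it once everything has melted so that you take a uniform sample. A few minutes in a water bath at 25 to 30°C will speed this up.

The main concern in long-term storage is oxidation, so keep it tightly closed, in the dark and at the temperature on the label. If you use it often, small, nearly full glass vials thaw quickly and limit exposure to air. Replace it if it turns distinctly yellow or brown or smells rancid.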